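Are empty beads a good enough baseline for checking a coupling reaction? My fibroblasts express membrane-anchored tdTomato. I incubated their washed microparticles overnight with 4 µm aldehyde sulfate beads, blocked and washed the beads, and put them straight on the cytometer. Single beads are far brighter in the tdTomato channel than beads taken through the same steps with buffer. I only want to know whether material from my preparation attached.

They are good enough here. Empty beads fall short when you detect an antigen with an antibody, because the antibody can stick to the particles themselves, and you then need antigen-negative particles for comparison. Your fluorescence comes from a protein made by the cells, with no antibody added. Gate single beads, keep the detector settings constant, and subtract the median of the buffer-treated beads from that of the loaded beads. A clear, repeatable increase shows that tdTomato-containing material attached, so you can carry on.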